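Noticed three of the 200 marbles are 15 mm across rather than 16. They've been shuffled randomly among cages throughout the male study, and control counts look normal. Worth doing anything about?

No, this will not affect your study. Only 1.5% of the marbles differ, and by just a millimetre. A slightly smaller marble may be marginally easier to cover, but random shuffling spreads that tiny effect across groups, and your control counts are normal. There is no reason to exclude data, reanalyse or repeat anything.

Make a line in your notebook and carry on. If you have matching spares, swap the three out at the next wash so you need not think about them again. Otherwise, keep using and shuffling them as before.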